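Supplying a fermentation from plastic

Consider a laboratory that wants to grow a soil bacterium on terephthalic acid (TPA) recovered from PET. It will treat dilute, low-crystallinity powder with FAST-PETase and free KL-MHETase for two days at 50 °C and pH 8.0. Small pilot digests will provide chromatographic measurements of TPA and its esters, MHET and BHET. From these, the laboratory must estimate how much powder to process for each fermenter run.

An estimate based on the cleanest one-day digest mistakes purity for yield and can select the wrong recipe. At 24 hours, increasing KL-MHETase makes the product richer in TPA while reducing the total released. By 48 hours, a moderate dose of about one molecule per three of FAST-PETase outperforms FAST-PETase alone. The powder requirement must therefore rest on harvest-time data.

Experience differs from one laboratory to another, so the pilot should check the ranking. Keep FAST-PETase constant, supply KL-MHETase at zero, one-third and equal molar amounts, and sample triplicates at 24 and 48 hours. For each, calculate the conversion:

X = 192.2 g/mol × moles of (TPA + MHET + BHET) ÷ initial grams of PET.

Separately calculate the purity, P, as TPA's fraction of those moles. Select the recipe with the highest 48-hour X. If that is FAST-PETase alone, clear its MHET with KL-MHETase after filtering off the solids, and measure P again. Then, keeping the pilot's concentrations, weigh out 192.2 × N ÷ (X × P) grams of powder for every N moles of TPA the fermenter needs.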